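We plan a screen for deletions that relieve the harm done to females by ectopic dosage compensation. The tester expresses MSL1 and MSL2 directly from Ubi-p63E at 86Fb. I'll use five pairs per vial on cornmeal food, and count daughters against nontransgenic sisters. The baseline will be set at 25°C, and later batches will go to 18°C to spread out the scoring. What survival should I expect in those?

A setting chosen for scheduling will separate some tests from their baseline. Such settings can also move the level of the protein that causes a phenotype, and then the screen's stringency shifts between batches without anyone changing a gene.

My instinct, trained on GAL4/UAS, is that cooling softens a transgene's effects. There is no GAL4 here, though, and this pair of Ubi-driven proteins accumulates to higher levels at 18°C. That is an observation with no established explanation or size. I therefore shouldn't count on healthier daughters, and survival may be worse, although cold affects too much else for me to be sure. If it is worse, a real suppressor at 18°C might only lift survival to the 25°C baseline, and I would throw it away.

The simplest course is to keep the whole screen at 25°C and stagger the crosses. If we must use 18°C, each cool batch gets its own tester control without a deletion, at the same transgene copy number. Beforehand, I'll blot tester females from independent rearings at both temperatures, at a stage before they begin to die, and estimate MSL1 and MSL2 against twofold dilutions. Candidates from the two incubators will be retested at a single temperature before I rank them.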